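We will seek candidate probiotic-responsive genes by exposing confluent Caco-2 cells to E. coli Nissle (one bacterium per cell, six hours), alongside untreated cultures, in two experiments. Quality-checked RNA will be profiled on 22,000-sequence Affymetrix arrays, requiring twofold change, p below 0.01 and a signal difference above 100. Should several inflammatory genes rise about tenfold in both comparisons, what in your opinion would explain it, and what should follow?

One route to a wrong answer would be array noise, since RNA quality checks cannot see labelling or hybridization errors. Testing 22,000 sequences at p below 0.01 could pass roughly 220 by chance in one comparison before the other filters. However, technical variation for well-expressed transcripts is usually well under twofold, and the signal-difference requirement removes most inflated ratios near background. Noise could contaminate the borderline candidates, but it is very unlikely to raise several functionally related genes tenfold in both experiments.

Another route would be bacterial overgrowth. One bacterium per cell can become hundreds within six hours, potentially acidifying the medium and stressing cells that still yield intact RNA. To explain the result, this would have to cause substantial injury. Confluent Caco-2 monolayers generally tolerate a short exposure to non-invasive E. coli from such a low inoculum, so growth more probably just increases the stimulus. Final bacterial counts, medium pH and viability would confirm this.

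The likeliest explanation is therefore a real innate epithelial response to Nissle, probably through NF-κB, with flagellin sensing by TLR5 a plausible contributor. Caco-2 cells respond weakly to lipopolysaccharide, making that a less likely driver. Chemokine induction is entirely compatible with a probiotic organism, and the genes would be sound candidates for Nissle responsiveness. The next steps are confirmation by quantitative PCR in fresh cultures, measurement of secreted proteins, and a time and dose series. Comparison with another non-pathogenic E. coli, plus killed bacteria or cell-free supernatant, would then show whether the response is distinctive to Nissle and whether it requires live organisms.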